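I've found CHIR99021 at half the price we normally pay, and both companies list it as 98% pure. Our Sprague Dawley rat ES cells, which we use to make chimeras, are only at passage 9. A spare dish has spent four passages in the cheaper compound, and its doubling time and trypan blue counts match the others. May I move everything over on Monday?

Please hold your main cultures in the current compound until you have compared karyotypes. Even in early-passage cells, changing CHIR99021 supplier can leave twice as many cells aneuploid, or more, after some three passages, with doubling time and viability apparently unchanged. Few products have been examined, so test yours. Grow halves of one karyotyped thaw in each compound for three passages or longer, then G-band around 55 spreads apiece. Move over only if the cheaper arm is euploid enough to inject and the 95% interval for the difference excludes a decline you would reject.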